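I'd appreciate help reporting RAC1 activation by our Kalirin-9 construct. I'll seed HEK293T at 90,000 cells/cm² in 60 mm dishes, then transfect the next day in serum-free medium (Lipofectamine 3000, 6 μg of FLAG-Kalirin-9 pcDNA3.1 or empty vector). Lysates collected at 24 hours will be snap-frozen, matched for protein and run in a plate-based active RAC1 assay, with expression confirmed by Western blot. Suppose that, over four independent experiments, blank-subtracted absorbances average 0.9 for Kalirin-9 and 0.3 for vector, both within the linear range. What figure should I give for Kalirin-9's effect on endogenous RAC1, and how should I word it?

Report a threefold increase in active RAC1 relative to empty vector (0.9/0.3). You could write: "FLAG-Kalirin-9 increased endogenous RAC1-GTP approximately threefold over empty-vector controls in HEK293T cells 24 hours after transfection (mean blank-subtracted absorbance 0.9 versus 0.3; four independent experiments)."

The ratio is meaningful because the blanks are subtracted, both readings are in the linear range and protein input is matched. Lipofectamine or the DNA load could shift basal RAC1 activity, but to account for the difference they would have to act unequally on the two groups. Your vector dishes receive the same reagent, mass of DNA and time without serum, so that effect is already in the 0.3 against which you are comparing. Since you have introduced no RAC1 construct, the signal comes from the cells' own protein.

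For the figure, calculate the fold change within each experiment and show all four values with their geometric mean and 95% confidence interval. Use a paired t test on the log-transformed absorbances, and place the FLAG blot alongside.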